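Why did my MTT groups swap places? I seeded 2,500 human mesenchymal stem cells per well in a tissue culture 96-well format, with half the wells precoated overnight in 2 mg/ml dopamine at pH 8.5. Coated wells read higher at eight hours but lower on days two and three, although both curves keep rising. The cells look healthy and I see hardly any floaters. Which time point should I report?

Report them all, because both rankings are probably real. Stronger adhesion does not guarantee faster growth. Bare polydopamine holds more cells at the start, then slows the division of cells sitting on it. Culture plastic is already a good surface, so the control catches up after about half a day and moves ahead over 24–72 hours. Typically the coated wells end up with fewer cells that are just as active individually. Free polydopamine can be harmless while this happens, since the effect needs contact with the film.

Plot blank-corrected coated signal divided by the control from the same time. Next, get cell numbers from DNA in sister wells and work out MTT signal per cell. If that matches between groups, cell number explains the gap, and reduced EdU or Ki67 labeling would confirm slower cycling. Exclude artifacts by incubating MTT and its formazan on cell-free coatings and repeating with an ATP assay.

Some groups report different outcomes, so do these checks before naming the cause. Your curves alone do not show cytotoxicity.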